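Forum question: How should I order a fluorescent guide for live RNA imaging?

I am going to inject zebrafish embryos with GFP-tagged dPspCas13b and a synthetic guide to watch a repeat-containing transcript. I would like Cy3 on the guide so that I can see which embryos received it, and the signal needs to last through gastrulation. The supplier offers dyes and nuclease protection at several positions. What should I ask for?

Best answer: Put every modification on the free spacer end, which is 5′ for PspCas13b, and leave the direct repeat native. Order 5′-Cy3-spacer-repeat-3′-OH. Cy3 alone improves signal-to-noise, so 2′-O-methyl phosphorothioate on the first three spacer nucleotides is optional. Don't copy the Cas9 habit of protecting both ends, because Cas13 must recognize the repeat, and a 3′ Cy3 there can abolish labeling. Evidence for that failure is narrow, so pilot your design beside unmodified and non-targeting guides. If you switch to RfxCas13d, the spacer end is 3′.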